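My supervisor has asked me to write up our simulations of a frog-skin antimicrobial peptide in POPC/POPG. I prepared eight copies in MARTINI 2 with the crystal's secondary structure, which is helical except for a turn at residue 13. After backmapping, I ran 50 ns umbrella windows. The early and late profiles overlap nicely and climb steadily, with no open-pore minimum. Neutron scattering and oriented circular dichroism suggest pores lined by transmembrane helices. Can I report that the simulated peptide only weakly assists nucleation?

Hold that conclusion until you have examined residue 13. Calling it a turn drops the helical dihedral restraints there, allowing peptides to double over as they enter the defect. Such U shapes stabilize pores less and may need microseconds to open out. Your early and late profiles could therefore agree simply because they contain the same trapped structures, with both too high by tens of kJ/mol. That could erase a minimum.

1. Count doubled-over and membrane-spanning peptides in your existing coarse-grained and atomistic frames.
2. Regenerate the topology as one unbroken helix, as your experiments support. This is the essential change, and the atomistic chains can still kink.
3. Restart from surface-bound peptides, allowing 5 µs for them to line the restrained defect before widening it. Relax each window for 500 ns before backmapping.
4. Recalculate with unchanged atomistic settings for three replicas and a peptide-free control, then repeat the counts.

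Other groups have had mixed results, and a lower curve is not automatically right. Check whether any shift accompanies the loss of U shapes, and present your original profile separately as a sensitivity test.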